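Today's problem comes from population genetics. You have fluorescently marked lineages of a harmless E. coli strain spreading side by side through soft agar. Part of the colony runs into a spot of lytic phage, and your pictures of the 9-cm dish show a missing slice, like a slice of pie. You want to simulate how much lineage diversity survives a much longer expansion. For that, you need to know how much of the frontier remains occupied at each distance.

Most people would measure the slice's angle and delete that share of the frontier forever. But think about what is inside the slice. Nobody there is eating the attractant, so the survivors on either side swim toward it. They can meet in a lagging cusp, carrying a narrow infection onward. Your diversity calculation would be treating reoccupied frontier as empty.

So get the geometry first, and allow for a day or more of travel. Transfer cells from the leading edge repeatedly until migration speed settles, or fast mutants will warp your outlines. Start them near the corner of a 24-cm plate, with phage about 2 cm ahead and mineral oil on top against drying. Titrate the phage, since the dose needed can differ a thousandfold between phages. Film for about 48 hours, subtracting each frame from the next to separate the frontier from later lysis. When is the gap steady? Only when its width has plateaued and infection and frontier move equally fast.

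To go farther, build a reaction-diffusion-advection model. Two shortcuts would hand you the false slice again: pooling nutrient with attractant, and making the latent period exponential. Keep nutrient R apart from attractant a, and chain together L ≈ 1/CV² infected stages. If the latent period's coefficient of variation is 0.2, that means 25 stages.

Next, define f = R/(R+K), with K the half-saturation constant for growth. Lysis rate ηf and burst size 1+βf keep clearing from racing through starved regions. Infected cells eat and swim without dividing. Drift is χ∇ln[(1+a/a₋)/(1+a/a₊)], where a₋ and a₊ bound the sensing range. Turn phage reactions off smoothly below one virion per grid cell.

Tune χ and bacterial diffusion to front speed, check the changing shapes, and predict a fresh layout with those values frozen. Only then calculate diversity, remembering that this picture covers days on uniform agar, without evolving resistance or temperate phage.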